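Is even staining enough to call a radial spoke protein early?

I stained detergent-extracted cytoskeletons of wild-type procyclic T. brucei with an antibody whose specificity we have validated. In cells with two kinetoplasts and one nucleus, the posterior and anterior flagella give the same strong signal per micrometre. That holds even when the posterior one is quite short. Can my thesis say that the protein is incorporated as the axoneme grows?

Yes, that is the reasonable reading. Matching brightness becomes doubtful when it comes from a tagged protein, particularly a standard C-terminal fusion. Such a fusion can reach the axoneme yet lose its normal preference for the old flagellum, perhaps because the gene's 3′ untranslated region has been swapped or the tag disrupts an interaction.

You stained wild-type cells, so neither the gene nor its product has been altered. You are already looking at the native protein, and there is no reason to make tagged lines for this question.

Finish the quantification in the ordinary way. Trace both flagella in unsaturated images, subtract local background, and divide each total by the traced length. Then divide the posterior (new) value by the anterior (old) value and graph the result against the length of the new flagellum. Values close to one from short flagella through to long ones indicate that incorporation keeps pace with growth.

You can write, "Staining per unit length was similar in growing and mature flagella, supporting incorporation during axoneme assembly."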